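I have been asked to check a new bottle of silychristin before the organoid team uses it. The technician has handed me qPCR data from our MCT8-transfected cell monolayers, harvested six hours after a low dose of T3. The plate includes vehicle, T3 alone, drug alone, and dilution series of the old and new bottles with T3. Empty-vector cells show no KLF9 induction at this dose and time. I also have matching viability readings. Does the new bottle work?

My first thought is to look for reduced KLF9 induction, and I should check that this is a fair test. It would be a poor one in brain organoids given silychristin and T3 for weeks. There, responsive transcripts can exceed the T3-only level, as they can with deiodinase inhibition, and other transporters may keep supplying hormone. I would then need T3 depletion from the medium and the balance of 3,3′-T2 and 3′-T1.

My data, however, come from a brief monolayer assay in which the empty-vector cells do not respond. The response therefore depends on the introduced MCT8, and other entry routes are not enough to sustain it. Blocking MCT8 should lower the signal, so I can analyse this in the normal way.

First, I will inspect replicate agreement, melt curves and no-template controls, and make sure the reference genes are steady across treatments.

Next, I will subtract the reference Ct from the KLF9 Ct for each sample, subtract the mean vehicle difference, and convert to fold change with 2^(−ΔΔCt). T3 alone must give a clear induction for the plate to be useful.

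I will then look at viability and the drug-only wells. Any concentration that harms cells or suppresses basal expression substantially will be flagged and kept out of the potency estimate.

For the rest, I will use the fold changes to calculate fractional inhibition as 1 − [(drug with T3 − vehicle) / (T3 alone − vehicle)]. I will fit a concentration–response curve for each bottle and compare their midpoints and maximum effects.

If the new bottle suppresses induction like the old one, within our normal assay variation, I will release it. If it looks weaker, I will repeat with a freshly prepared stock before rejecting it. My note will say that it was tested for inhibition of an acute, MCT8-dependent response in these cells.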